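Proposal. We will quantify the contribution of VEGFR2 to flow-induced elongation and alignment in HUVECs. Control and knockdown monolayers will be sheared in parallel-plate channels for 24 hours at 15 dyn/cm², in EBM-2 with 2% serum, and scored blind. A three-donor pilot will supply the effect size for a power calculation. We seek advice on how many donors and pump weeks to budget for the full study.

Review. The calculation treats the effect size as a property of the protein, although it will be estimated under only one set of conditions. Where a requirement depends on those conditions, a pilot can correctly return an effect near zero. Further replication then narrows the interval around zero without saying anything about other conditions.

The proposed flow medium invites this outcome. The pilot is likely to show little difference, and the calculation would then demand an impractical number of donors. You might spend months of pump time on them, or drop the aim in the belief that VEGFR2 contributes nothing.

HUVECs depleted of VEGFR2 align and elongate normally in EBM-2 with 2% serum, despite the receptor's being phosphorylated by shear in that medium. In M199, with or without growth supplements, depletion suppresses both responses. The difference is unexplained, and the evidence is too slight to lend you an effect size.

Please postpone the budget and redesign the pilot. For each donor, run control, VEGFR2 and Tie-2 knockdowns in both bases at 2% serum and 15 dyn/cm², switching four hours before flow. That makes six channels per donor, with Tie-2 serving as the positive control in both media. Measure over 500 cells across at least five fields, and summarise per channel. Test the interaction of medium with knockdown, then calculate donors and pump weeks from the effect and variability within each medium.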